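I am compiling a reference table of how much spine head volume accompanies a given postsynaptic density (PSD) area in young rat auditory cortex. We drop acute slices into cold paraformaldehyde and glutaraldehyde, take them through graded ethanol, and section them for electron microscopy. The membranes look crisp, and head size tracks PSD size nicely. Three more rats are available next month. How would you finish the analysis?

I would spend those rats on a calibration, because your volume per PSD area could be little more than half its near-native value. Immersion fixation followed by dehydration can contract the watery head while the PSD keeps its size. Crisp membranes and a good correlation can both survive that, and a single tissue shrinkage factor cannot restore both structures.

Give half of each rat's tissue your usual treatment. High-pressure freeze the remainder within minutes and freeze-substitute it, matching layer, resin and section orientation. Trace head area and curved PSD length in about 300 random profiles per treatment.

Next, multiply the fixed head areas by trial values of k until χ² against the frozen histogram is smallest. Scale head diameters by √k and volumes by (√k)³. Assess PSDs on their own, and check the fit across all sizes and between rats.

Meanwhile, draft the table with head diameters ×1.22, head volumes ×1.81 and PSDs untouched. Those are mouse values, and not every lab sees the effect, so let your rat measurements decide.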